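Can an unchanged total conceal a real response? In a bacterial biofilm assay, stain from the ring at the air surface is dissolved together with stain from the bottom of the well. Oxygen-free respiration may increase mainly the bottom film, and a heavy ring can bury that increase. A sum over regions says little about its smaller contributor.

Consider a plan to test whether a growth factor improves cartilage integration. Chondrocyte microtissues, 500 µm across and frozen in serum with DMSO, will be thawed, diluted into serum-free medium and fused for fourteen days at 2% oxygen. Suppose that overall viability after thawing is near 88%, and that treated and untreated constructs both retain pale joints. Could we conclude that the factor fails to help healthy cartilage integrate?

The word "healthy" rests on one figure for two regions, and the larger region will dominate it. The microtissue's interior is the heavy ring, and its surface is the overlooked film. An 88% score could mean scattered deaths, or the complete loss of the outer 10 µm. In the second case, the factor would have been tested on joints made of dead cells, and might be wrongly abandoned.

The conclusion is therefore unsafe. Thawing directly into serum-free medium can kill surface cells, presumably through oncotic shock, an abrupt loss of the osmotic pressure that proteins supply. The resulting seams stay poor in glycosaminoglycan through two weeks of culture. Locate the dead cells by confocal imaging, and repeat with new vials and never-frozen controls. Wash each thawed 1 mL portion in 10 mL of warm, DMSO-free medium with 90% serum, then give five-minute soaks in 50% and 10% serum before washing into serum-free medium.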